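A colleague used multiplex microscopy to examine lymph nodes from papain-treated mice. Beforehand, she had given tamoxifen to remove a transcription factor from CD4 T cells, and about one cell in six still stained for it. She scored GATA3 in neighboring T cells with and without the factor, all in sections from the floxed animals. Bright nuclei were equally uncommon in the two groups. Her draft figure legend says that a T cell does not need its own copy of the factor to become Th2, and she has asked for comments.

Using undeleted neighbors as controls is customary, but it assumes that they received the signal to differentiate. Th2 cells supply one another with IL-4, so a defective majority can leave the intact minority failing too. Her legend is therefore premature. She should examine papain-treated control mice, and if her undeleted cells lag behind theirs, the match is inconclusive. The deciding experiment is a mixed bone marrow chimera with enough marked wild-type cells to restore the response. Mutant cells that still fail beside responding wild-type cells need the factor themselves.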